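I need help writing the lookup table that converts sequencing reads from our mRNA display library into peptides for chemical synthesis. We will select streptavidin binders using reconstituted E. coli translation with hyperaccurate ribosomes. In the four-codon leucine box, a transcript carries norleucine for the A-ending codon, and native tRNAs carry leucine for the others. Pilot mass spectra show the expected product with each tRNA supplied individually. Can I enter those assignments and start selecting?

Hold off, because a codon entered as norleucine may often deliver leucine, and you would synthesize the wrong hits. The two are isomers, so product mass cannot warn you.

A native tRNA can outcompete a correctly paired transcript. Your ribosomes block wobble G from reading a final A, but still let wobble C through. Rebuild the box entirely from transcripts to even out the competition, and keep those ribosomes.

To establish the table, give each transcript a distinct leucine isotopologue. Check for equal charged amounts by mass spectrometry after derivatization and nuclease P1 digestion. Translate a reporter for each codon with the pool, at about 5 µM per tRNA, for 30 minutes at 37 °C without free leucine or its synthetase. Subtract natural isotope overlap within four daltons, and divide each intensity by the total. Enter the dominant readers, then verify a combined template.

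Repeat with norleucine against heavy leucine at 10–15 µM per tRNA, moving any loser toward 30 µM. Separation may remain incomplete, so synthesize both variants of important hits at doubtful positions.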